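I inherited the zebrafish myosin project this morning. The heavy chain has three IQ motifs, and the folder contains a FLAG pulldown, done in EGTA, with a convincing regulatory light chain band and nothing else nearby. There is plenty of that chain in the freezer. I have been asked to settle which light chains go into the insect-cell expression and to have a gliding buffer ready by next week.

I should coexpress calmodulin alongside the regulatory chain, keep free calmodulin present during purification, and let titrations decide the buffer. That band only tells me who held on longest. Calmodulin might occupy two of my three sites during movement in EGTA and still have gone down the sink with the washes.

So I need paired pulldowns, 1 mM calcium beside 1 mM EGTA, with IQ-deleted controls. Even if both lack calmodulin, I'll try it at 0–10 µM in gliding. I'll also titrate the regulatory chain alone and with calmodulin. Fitting v = v0 + (vmax − v0)C/(EC50 + C), with C the added concentration and v0 the speed without additions, will show where rescue saturates.

The freezer stock is tempting, but an excess could compete for calmodulin's sites and slow everything. If the mixture underperforms calmodulin alone, my buffer gets only saturating calmodulin. I won't add calcium just because it improves recovery.

Before calling this composition native, I'll still need site mapping, a chain ratio, a total mass, and IQ-dependent recruitment in cells.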